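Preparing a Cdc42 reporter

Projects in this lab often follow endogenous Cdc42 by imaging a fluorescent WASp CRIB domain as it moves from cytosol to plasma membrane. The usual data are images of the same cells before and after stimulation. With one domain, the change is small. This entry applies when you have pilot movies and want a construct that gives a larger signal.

1. Avoid simply doubling the domain. Directly repeated WASp CRIBs can bind the resting membrane even under a weak promoter, spoiling the baseline.
2. Put the fluorescent protein between two domains, or attach one domain to dimericTomato. Both lessen resting binding and improve on single-domain relocation.
3. Compare unstimulated cells with free fluorescent protein controls, rejecting strong rims. Protection is partial, and the warning rests on one construct's appearance.
4. Stimulate, then compare background-corrected cytosolic depletion, 100 × (1 − after/before), to find the best responder. Expect this to be the dimer.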